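Repeat-masking software is meant to find all the repetitive DNA in a genome. Its usual searches target scattered elements and short repeating units, however, so long tandem arrays can escape, leaving a believable total that is much too small.

Searches for sites bound by paired transcription factors similarly look for two copies of one DNA sequence. At tight spacing, one half may prefer other bases, and even the commonest site is missed. Both methods define their target more narrowly than the question does.

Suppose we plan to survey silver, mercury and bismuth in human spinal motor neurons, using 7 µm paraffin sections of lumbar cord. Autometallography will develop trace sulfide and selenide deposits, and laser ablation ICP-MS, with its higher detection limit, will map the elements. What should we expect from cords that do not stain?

Here the narrow definition is chemical, and whatever falls outside it will look absent. The stain is the search rule, and unreactive metal compounds are the arrays or altered sites. In the locus ceruleus, half or more of stain-negative cases can show metal, usually silver, probably for this reason. That nucleus accumulates metals unusually readily, so suspect some positive maps in cord without borrowing the rate. Settle it as follows.

1. Stain and map adjacent sections from every case, using neither method as a screen.
2. Include a known staining positive, and score maps independently against blanks and surrounding tissue.
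3. Divide ablation-only cases by all stain-negative cases, and give a binomial interval.
4. Before attributing grains to mapped silver, check that they fail to develop after silver removal with potassium cyanide. Follow the laboratory's cyanide procedure.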